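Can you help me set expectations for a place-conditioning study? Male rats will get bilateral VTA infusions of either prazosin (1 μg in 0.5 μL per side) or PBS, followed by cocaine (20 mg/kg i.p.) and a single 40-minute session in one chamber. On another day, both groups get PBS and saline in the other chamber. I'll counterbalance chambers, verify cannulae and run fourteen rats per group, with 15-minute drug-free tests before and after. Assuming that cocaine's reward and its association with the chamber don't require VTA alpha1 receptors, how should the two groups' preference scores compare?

Both groups receive surgery, an infusion and an injection before each chamber, and the same cocaine exposure, so those effects should cancel. Prazosin's own effects would not, because it always accompanies the cocaine chamber, however the chambers are counterbalanced.

An unpleasant infusion could therefore subtract from intact cocaine reward. To erase the preference, though, one small local dose would have to condition an aversion about as strong as the reward from 20 mg/kg cocaine. Reduced alpha1 drive to dopamine neurons makes some effect conceivable, but that input is modulatory, and 2 μg in total is too little to make systemic hypotension or malaise likely. A large aversion is improbable, and a prazosin-only group would chiefly be needed if a deficit appeared.

The solutions could also differ physically. Prazosin at 2 mg/mL is difficult to dissolve in PBS, so confirm that it is in solution and match any cosolvent in the control infusions. Precipitation would mainly reduce the delivered dose, weakening the meaning of a null result without creating a group difference.

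Under the stated assumption, both groups should shift towards the cocaine chamber by about the same amount. Expect a modest increase from pre-test to post-test, given the single pairing, with overlapping scores and no systematic reduction in the prazosin group.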